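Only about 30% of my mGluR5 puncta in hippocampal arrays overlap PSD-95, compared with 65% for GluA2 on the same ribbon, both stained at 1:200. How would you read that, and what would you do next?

That's probably real biology. mGluR5 sits mainly around the edge of the PSD and on extrasynaptic membrane, whereas GluA2 concentrates within it, so strict overlap should be lower. The GluA2 result also suggests your alignment and PSD-95 stain are sound.

I'd reanalyze the existing images, measuring the 3D distance from each PSD-95 center to the nearest mGluR5 punctum, with GluA2 and a shifted mGluR5 channel for comparison. An excess over chance within roughly 100 to 300 nm, farther out than GluA2, would support perisynaptic labeling.

If it looks random, check that puncta persist across sections and are absent without primary. Knockout tissue, or a second antibody against another epitope, is the best test of specificity. You can try 1:100 and 1:400, but judge them by labeled synapses per volume. With a good antibody and normalized, size-filtered detection, the 30% may barely move, because synaptic and nonsynaptic puncta tend to fade together.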